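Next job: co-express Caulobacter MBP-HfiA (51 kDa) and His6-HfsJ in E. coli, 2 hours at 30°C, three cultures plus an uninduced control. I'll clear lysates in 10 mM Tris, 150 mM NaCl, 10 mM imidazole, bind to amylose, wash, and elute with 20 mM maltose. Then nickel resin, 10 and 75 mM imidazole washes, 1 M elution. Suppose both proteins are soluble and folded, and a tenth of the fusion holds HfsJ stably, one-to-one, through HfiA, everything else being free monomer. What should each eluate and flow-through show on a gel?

A stained gel reports protein mass at each size, so I first need distinguishable bands. HfsJ is a WecG/TagA-type glycosyltransferase, roughly 35 kDa with its tag, and should resolve from the 51 kDa fusion. A one-to-one complex would give an HfsJ band about two-thirds as intense as its partner.

What would I see with no complex at all? HfsJ would pass through amylose, and the fusion would then pass through nickel. Could free fusion stick to nickel and mimic binding? Several percent would have to survive the washes to rival the real complex. It has no His tag, and 75 mM imidazole should remove most weak binding, so that seems unlikely. Host nickel binders should mostly have been lost at the amylose step. A fusion-only culture would measure background sticking more directly than the uninduced control.

Could I lose the real signal instead? Maltose doesn't interfere with nickel binding, and the complex is stipulated to be stable. The 75 mM wash may leach some His6 protein, so I would keep it brief and run it on the gel, but I expect reduced yield at worst, since bulk elution usually takes more imidazole.

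The amylose flow-through should therefore contain host proteins, free His6-HfsJ and any fusion that escaped capture. The maltose eluate should show a heavy 51 kDa band and a faint HfsJ band, ten to one in moles and roughly fifteen to one in stain. The nickel flow-through should contain about nine-tenths of that fusion with essentially no HfsJ, tailing into the first wash. The 1 M eluate should show both proteins at about one-to-one, representing up to a tenth of the fusion loaded. The uninduced control should show host proteins in the first flow-through and nearly blank eluates, apart from any leaky expression or a trace of native MBP near 41 kDa in the maltose eluate.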